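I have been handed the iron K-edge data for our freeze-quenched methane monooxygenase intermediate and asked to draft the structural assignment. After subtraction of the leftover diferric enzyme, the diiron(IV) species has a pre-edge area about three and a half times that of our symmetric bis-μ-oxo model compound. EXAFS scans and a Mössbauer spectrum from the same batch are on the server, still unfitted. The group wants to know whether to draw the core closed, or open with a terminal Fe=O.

What does that area actually tell me? It reflects 3d–4p mixing, which short, uneven Fe–O bonds promote even when they bridge. A lopsided closed core can be calculated at roughly four times the symmetric intensity, as high as an open one. So far I can claim only that at least one iron is far from centrosymmetric.

The unfitted files therefore matter most. I'll build symmetric closed, lopsided closed and open models in the protein, varying terminal protonation and hydrogen bonds, and check their Fe–Fe distances against EXAFS. I expect about 2.8–3.0 Å if closed and at least 3.2 Å if open.

Next I'll simulate each Mössbauer spectrum with both calculated isomer shifts and our measured quadrupole splitting. The distortion that brightens a closed core also makes its irons unlike, so one narrow doublet would count against it. Two doublets would leave either topology possible.

The fourfold figure has thin computational support, so I'll recalculate it and the distances for our site. I'll draw whichever core fits distance, Mössbauer and calibrated pre-edge together.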